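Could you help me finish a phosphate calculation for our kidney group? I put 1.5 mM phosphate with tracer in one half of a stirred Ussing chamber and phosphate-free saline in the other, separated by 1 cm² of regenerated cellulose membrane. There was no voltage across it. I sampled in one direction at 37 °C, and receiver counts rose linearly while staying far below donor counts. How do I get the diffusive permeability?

Your existing run is sufficient. A reversed gradient is needed when the barrier contains living transporting cells, whose carriers can contribute heavily at millimolar phosphate even after they saturate. Cellulose has no carriers, so you can treat this flux as diffusion.

Convert counts to micromoles, allow for the aliquots you removed, and fit amount against time in seconds. Divide the slope by 1 cm² and by 1.5 µmol/cm³ to get permeability in cm/s. Quote the temperature and stirring rate alongside it, since unstirred fluid next to the membrane adds resistance.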